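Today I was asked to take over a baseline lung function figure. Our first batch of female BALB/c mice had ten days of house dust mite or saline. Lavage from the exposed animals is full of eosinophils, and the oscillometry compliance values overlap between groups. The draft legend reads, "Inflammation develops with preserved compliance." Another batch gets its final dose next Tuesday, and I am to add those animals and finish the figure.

The word "preserved" rests entirely on small oscillations. In this model they register a drop of around 3%, even when compliance measured over the full range from gas-free lungs is down by over a third. Adding a batch won't help, since oscillometry would need well over a hundred mice per group. Even a tight interval around Crs would not limit the full-range deficit.

I need a different maneuver, and I'll book it for the day after the final dose. Oscillometry goes first. Then comes the terminal part, under deep anesthesia: about five minutes of pure oxygen, five of airway occlusion, a slow inflation to 40 cmH₂O and deflation to −10. After ruling out leaks and leftover gas, I'll calculate ΔV/ΔP over 3–7 cmH₂O on every deflation limb. That becomes the main panel, though a lower slope could reflect airspace fluid as easily as stiffer tissue.

For the first batch, I'm changing the legend to, "Small-amplitude measurements detected no difference; a substantial full-range deficit remains possible."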